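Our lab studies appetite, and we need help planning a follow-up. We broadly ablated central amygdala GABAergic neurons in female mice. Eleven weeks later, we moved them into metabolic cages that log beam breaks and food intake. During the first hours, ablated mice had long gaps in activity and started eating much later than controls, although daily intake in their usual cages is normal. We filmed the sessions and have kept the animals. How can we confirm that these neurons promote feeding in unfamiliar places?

You need to know what the brain is doing during those gaps, so the priority is EEG with synchronized video during the cage change and feeding test.

The cells you removed help inhibit the posterior basolateral amygdala, which can drive seizures. Their loss can make mice epileptic within a month or two, probably by releasing that brake. A mouse that is seizing or suppressed afterward neither eats nor breaks beams. Because new cages appear to provoke attacks, normal intake at home cannot exclude this. The evidence comes from males, and the novelty effect is only an informal observation, so your females need their own assessment.

1. Have someone unaware of group score the footage, including transfers, on the modified Racine scale: 1 for facial movements, 2 for head nodding, 3 for clonus of one forelimb, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. Check for unexplained losses and alert veterinary staff, since this epilepsy may be fatal.
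2. Fit both groups with frontal and parietal skull screws and a cerebellar reference, even if the footage looks normal. Cameras miss subtle seizures.
3. After surgical recovery, sample at 1 kHz for several days at home, then continuously through transfer to an unfamiliar cage and the feeding session.
4. Set detection thresholds from baseline and control traces. Examine every activity gap for spikes and for high-amplitude discharges followed by flattening.
5. Report seizure incidence. Analyze activity and feeding rate with and without seizures and their aftermath, ending each exclusion when the EEG recovers. Flag any first-meal latency that contains an event.

Chronic epilepsy could explain a remaining difference, and short recordings can miss sporadic or deep seizures. To ask what these neurons normally do, use acute reversible inhibition or test earlier, still with EEG. Until then, describe delayed feeding after ablation and list seizures as a possible explanation.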